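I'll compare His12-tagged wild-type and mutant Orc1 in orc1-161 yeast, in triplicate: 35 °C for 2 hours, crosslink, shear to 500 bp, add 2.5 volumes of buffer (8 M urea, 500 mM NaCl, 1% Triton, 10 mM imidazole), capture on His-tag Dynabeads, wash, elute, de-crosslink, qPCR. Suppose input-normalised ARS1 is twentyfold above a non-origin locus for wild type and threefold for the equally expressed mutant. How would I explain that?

My first question is whether capture works in this buffer. Adding 2.5 volumes gives about 5.7 M urea, 360 mM salt and 7 mM imidazole. A His12 tag binds well under those conditions, and formaldehyde crosslinks survive. Denaturation also exposes the tag, so differential masking is unlikely.

Could the beads saturate with native histidine-rich proteins? They might take up some capacity, but equally in both extracts, and the twentyfold wild-type enrichment shows ample specific recovery. With equal expression and identical tags, I can't get a large mutant-specific loss that way.

I also wonder about cell-cycle differences, since two hours at 35 °C is roughly one cycle and a defective mutant could accumulate at one stage. However, yeast ORC occupies origins throughout the cycle, and input normalisation corrects for copy number, so this is unlikely to explain the gap.

I would conclude that the mutation substantially reduces Orc1 association with ARS1 in vivo at 35 °C. Subtracting the background of one leaves 19 against 2, or roughly a tenth of the wild-type specific signal, with some binding probably remaining. Weaker origin recognition is the natural explanation, although this assay alone cannot separate it from poorer ORC assembly or nuclear localisation.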